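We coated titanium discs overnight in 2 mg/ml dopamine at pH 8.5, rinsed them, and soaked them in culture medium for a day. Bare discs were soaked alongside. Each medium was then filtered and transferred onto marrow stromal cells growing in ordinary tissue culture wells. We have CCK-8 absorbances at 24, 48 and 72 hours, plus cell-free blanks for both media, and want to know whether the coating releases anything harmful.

Blank-corrected absorbance equals cell number times activity per cell. Cells growing directly on substantial polydopamine can attach better yet divide more slowly, so their signal starts above control and later falls below it without toxicity. Reports of that slowing are mixed, and it requires contact.

These cells received only filtered medium, so both groups share the same growth surface and its contribution cancels. Calculate the usual ratio at each time: (coated-disc extract − its blank) / (bare-disc extract − its blank). Read a reproducible drop as an effect of released material, checking with a live/dead stain.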